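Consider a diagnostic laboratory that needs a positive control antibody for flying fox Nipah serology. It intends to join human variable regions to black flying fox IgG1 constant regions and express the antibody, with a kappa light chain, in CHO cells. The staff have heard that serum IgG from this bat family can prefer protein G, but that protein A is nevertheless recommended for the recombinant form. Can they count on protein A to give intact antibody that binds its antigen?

Yes. In this format, black flying fox IgG1 purifies on protein A as well as on protein G. It shows reduced chains near 50 and 25 kDa and behaves like human IgG1 on size exclusion. Protein A material binds antigen at least as well in ELISA. Rejecting the resin on serum evidence would therefore discard a working method.

The most likely basis for the dual binding is that the Fc preserves most of the residues each resin touches in human IgG1. The serum preference could reflect other subclasses, or a leaning of IgG1 itself towards G that still leaves ample binding to A.

Load clarified supernatant and wash in 25 mM Tris, 25 mM NaCl, pH 7.4. Release the antibody with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, measuring the pH beforehand because acetate holds it weakly. Retain the flow-through, as the assurance concerns quality and does not promise equal yields.

A lambda chain, native bat variable regions or a different host would call for a flow-through check before scaling up, and another species for small columns of both resins. This control should go on protein A.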